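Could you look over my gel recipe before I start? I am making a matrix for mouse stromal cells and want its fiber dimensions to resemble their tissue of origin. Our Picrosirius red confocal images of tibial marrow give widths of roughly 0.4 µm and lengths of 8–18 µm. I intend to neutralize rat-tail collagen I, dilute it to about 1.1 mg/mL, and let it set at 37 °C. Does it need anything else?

Your recipe suits this target. Ordinary gels become a poor match when the tissue has long, thick bundles, as perimysium, lung and bone itself do. That is when I would crowd the collagen with 8 kDa polyethylene glycol. Your marrow fibers are under 0.5 µm wide and under 20 µm long, which is the range that collagen tends to form unaided, so go ahead as planned.

Keep the solution on ice while you bring it to pH 7.5 and physiological salt, and dilute it with PBS to your chosen concentration. Dispense it, leave it in the incubator for an hour, and then add medium and cells.

Set aside a cell-free gel for confocal reflectance, and run the same ridge detection on it and on your marrow images. Widths this small approach the optical resolution limit, so avoid reading much into slight differences, and compare the length distributions as well. Agreement will support a match in fiber size, although density and alignment would need their own checks if they matter to your question.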